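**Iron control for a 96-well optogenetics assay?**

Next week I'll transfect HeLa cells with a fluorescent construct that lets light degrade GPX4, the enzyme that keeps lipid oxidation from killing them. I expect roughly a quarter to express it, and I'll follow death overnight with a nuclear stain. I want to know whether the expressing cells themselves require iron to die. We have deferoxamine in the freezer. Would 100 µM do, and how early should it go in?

The natural first move is deferoxamine, followed by a longer preincubation when it fails. In this HeLa system, though, 100 µM leaves expressing cells unprotected even after 4 or 8 hours of pretreatment. It does inhibit spread to their neighbors.

Use 100 µM 2,2′-bipyridyl, a membrane-permeable chelator that blocks both deaths in this system. Not every lab sees the same pattern, so keep deferoxamine and vehicle on the plate too. Dilute bipyridyl 1:1000 from 100 mM in DMSO, bring every well to 0.1% DMSO, and include unilluminated duplicates. Try dosing 30–60 minutes early, without washing out.

Identify expressing cells before the light erases their tag, and score them apart from neighbors. If only bipyridyl saves them, check that it hasn't prevented GPX4 degradation. It isn't specific for iron, so corroborate with the lipid antioxidant ferrostatin-1 at 3–5 µM.

**Comment:** Does anyone actually know why the two behave differently?

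**Reply:** It isn't settled. Poor access of deferoxamine to intracellular iron is the leading guess, but weak protection that suffices only with intact GPX4 also fits. Order the bipyridyl and run both.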